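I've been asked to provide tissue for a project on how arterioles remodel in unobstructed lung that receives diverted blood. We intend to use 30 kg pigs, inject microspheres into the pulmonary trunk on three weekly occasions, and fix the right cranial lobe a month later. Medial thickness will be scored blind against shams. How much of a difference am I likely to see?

The design needs some routes closed and another left open, yet it releases small particles upstream of them all. Such particles divide wherever the stream divides and come to rest far out in every territory.

So the cranial lobe will get its share of beads, and little blood will be diverted to it. Pressure will probably stay under 40 mmHg too. Thin walls could persuade us that extra flow does nothing, while thick ones might just be a reaction to beads. Selective injection would protect the lobe, but I'd still be relying on a material that usually undershoots.

What I need is lasting closure of the other large arteries. Long silk achieves that without beads, clot or drugs, probably by snarling into a mass. I'll prepare thirty 15 cm strands of size 0 per session and expect to flush in 15–30, one by one, with saline. Week one is the left lung, week two the right with the sheath past the cranial branch, and week three the left again. The cutoffs are 40, 45 and 50 mmHg, overridden by falling output, mean systemic pressure below 60 mmHg or full occlusion. After four more weeks I'd expect about 50 mmHg, and can look for medial thickening in a lobe that really was spared.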